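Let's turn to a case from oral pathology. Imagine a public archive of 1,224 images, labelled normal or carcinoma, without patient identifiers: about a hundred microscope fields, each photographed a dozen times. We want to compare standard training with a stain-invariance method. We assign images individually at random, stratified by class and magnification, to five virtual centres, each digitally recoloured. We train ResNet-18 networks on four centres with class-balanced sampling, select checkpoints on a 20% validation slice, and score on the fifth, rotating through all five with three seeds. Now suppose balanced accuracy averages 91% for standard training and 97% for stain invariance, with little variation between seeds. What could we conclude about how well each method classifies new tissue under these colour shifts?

The telling detail is that our 1,224 images represent only about a hundred fields. Because we assign images individually, each test image has about eleven sibling photographs, of which roughly nine fall in the other four centres and seven enter training. Virtually every test field has therefore been seen already in another colour, and the validation slice has the same problem.

Could we still trust the margin, since both methods share the leak? We cannot, because they need not benefit equally. A network that ignores colour may simply be better at recognising a memorised field after recolouring, which could produce all six points without any better diagnosis. Agreement between seeds only shows that the result repeats on the same leaked data.

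We can conclude that stain invariance does better on recoloured views of familiar fields, but neither the scores nor their gap establishes performance on new tissue. We should group the photographs by field, keep each group within one partition and rerun. Claims about new patients would also require patient-identified or independent data.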